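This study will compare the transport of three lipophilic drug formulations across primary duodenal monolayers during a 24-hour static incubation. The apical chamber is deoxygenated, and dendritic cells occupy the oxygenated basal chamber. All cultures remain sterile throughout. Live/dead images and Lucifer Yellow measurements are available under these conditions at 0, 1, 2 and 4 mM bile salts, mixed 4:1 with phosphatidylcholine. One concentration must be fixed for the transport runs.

**Basis for selection.** Bile-only tolerance can mislead when the final hypoxic culture contains live commensals, because bile and bacteria can offset each other's damage. These transport runs contain no bacteria. The bile-only wells already represent the working culture, so an ordinary tolerance analysis applies.

**Endpoints.** We will calculate the dead-cell fraction and permeability for every insert. Permeability equals basal volume × basal concentration / (area × time × apical concentration). Brightfield appearance will not count as evidence of survival.

**Decision rule.** Each concentration will be compared with the bile-free hypoxic wells, using margins set from replicate variation. We will select the concentration nearest the fasted level of about 4 mM that passes both endpoints. Damage from bile alone will disqualify a concentration, including 4 mM itself. If none passes, we will test lower concentrations and report the departure from physiological conditions.

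**Formulation comparison.** All three formulations will be tested at the selected concentration. Viability and permeability will be measured again alongside transport, so that leakage caused by a formulation is not counted as absorption.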